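Dear student,

When does an average describe none of its members? In mouse cortex, neurons can be driven by light and whisker touch together. Those well tuned to the touch give roughly the sum of their separate responses, while the others fall short, for unknown reasons. One correction applied to all of them underrates the tuned cells.

Biochemists meet something similar with the enzyme Akt, which binds a tiny share of the copies of a certain protein complex. Collect all the copies and their composition seems constant. Collect only those attached to Akt and a large change appears. In both fields, a subgroup's behaviour disappears into the crowd.

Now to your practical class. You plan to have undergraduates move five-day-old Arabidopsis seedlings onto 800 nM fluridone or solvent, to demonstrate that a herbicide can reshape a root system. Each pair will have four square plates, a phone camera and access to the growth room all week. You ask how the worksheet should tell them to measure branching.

Your subgroups are the root present on moving day and the root added afterwards. Like the two classes of neuron, they respond differently, and like the Akt-bound complexes, either can be obscured by the remainder. However, isolating one interesting fraction won't suffice here, because both change, in opposite directions. A class counting whole roots might decide that the herbicide only stunts them.

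In fact, fluridone increases the number of laterals on the original root, apparently through a short-lived auxin surge, while cutting it on the added root. The crowded appearance is thus more than a consequence of shortness, and counting only fresh growth would miss the gain. Have students dot the plate at each tip on Monday, immediately after transfer, and photograph daily. On Thursday and Friday, they should tabulate laterals and lengths above and below the dot, each beside the same zone from the solvent plates.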